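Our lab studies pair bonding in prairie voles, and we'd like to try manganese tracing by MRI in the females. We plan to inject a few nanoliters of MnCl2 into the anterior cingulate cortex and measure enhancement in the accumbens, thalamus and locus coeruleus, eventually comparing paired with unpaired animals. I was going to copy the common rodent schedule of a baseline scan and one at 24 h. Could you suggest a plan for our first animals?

Manganese signal can be falling in one region while it is still rising in another. In male C57BL/6J mice given a cingulate injection after earlier systemic manganese, the thalamic reticular nucleus and locus coeruleus enhance by 6 h and fade by 24 h. Timing in female voles needs checking, because your schedule could miss an early group difference.

Pilot both groups with scans before injection and at 30 min, 6 h and 24 h, treating these times as a reasonable start. In aligned, normalized images, average a 0.3 mm cube per target per side, divide by its 30 min value and compare the delayed scans.

The cause of the fading remains open. The emptying injection site may stop supplying direct targets, or manganese may leak into cerebrospinal fluid near the fourth ventricle and wash away. Early imaging is useful either way. If ventricular fluid or lining without known input also rises above baseline in unsmoothed images, leave the route to the locus coeruleus unresolved.

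Keep the 6 h session unless every target holds or gains in both groups.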